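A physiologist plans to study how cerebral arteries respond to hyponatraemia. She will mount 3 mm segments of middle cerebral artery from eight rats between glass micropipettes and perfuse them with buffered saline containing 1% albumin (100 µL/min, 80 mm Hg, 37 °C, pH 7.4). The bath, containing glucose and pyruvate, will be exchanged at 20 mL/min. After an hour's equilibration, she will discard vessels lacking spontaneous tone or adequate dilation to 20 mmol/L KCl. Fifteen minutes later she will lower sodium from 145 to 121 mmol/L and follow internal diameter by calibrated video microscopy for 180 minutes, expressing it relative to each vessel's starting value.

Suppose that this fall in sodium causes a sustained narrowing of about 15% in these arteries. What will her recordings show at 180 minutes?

Her recordings will show an internal diameter of about 85% of the starting value at 180 minutes, with some scatter among vessels. An artery that began at 200 µm, for example, would measure about 170 µm.

The preparation is well suited to showing this response. Middle cerebral arteries held at 80 mm Hg and 37 °C develop partial myogenic tone, which leaves them room to narrow further. The screening step removes damaged vessels, since healthy ones dilate to modestly raised potassium, largely through inward-rectifier channels. Fifteen minutes of exchange then passes 300 mL through the bath, ample to clear the KCl from a small vessel chamber. A change of roughly 30 µm is easily resolved by calibrated video microscopy.

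Because each vessel is compared with its own starting value, one might wonder whether tone could drift enough over three hours to obscure the response. To cancel it, the arteries would have to widen spontaneously by nearly a fifth. That would be substantial deterioration for equilibrated, viable vessels kept at constant pressure, flow, temperature and pH, with luminal albumin and continuously renewed glucose and pyruvate. Drift under these conditions is more likely to be a few percent, which could shift the exact figure slightly but would not hide the constriction.

The traces should therefore fall after sodium is lowered and remain about 15% below baseline at the end.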